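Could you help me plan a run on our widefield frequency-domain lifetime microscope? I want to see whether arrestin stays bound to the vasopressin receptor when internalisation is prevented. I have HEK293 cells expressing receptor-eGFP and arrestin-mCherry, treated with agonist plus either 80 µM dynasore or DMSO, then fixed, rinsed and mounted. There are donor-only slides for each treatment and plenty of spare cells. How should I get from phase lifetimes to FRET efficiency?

Your camera derives its phase delay from all the light reaching each pixel, and dynasore itself emits green and red light. It can outlast fixation and rinsing and permeate the mountant, reducing the delay just as binding would. Treated donor-only slides cannot reliably compensate, because its contribution depends on each cell's brightness.

1. First mount empty coverslips and untransfected cells, processed with dynasore or DMSO. Image these and your donor-only slides in both channels, matching settings and time since mounting.
2. Examine unsubtracted images for haze, and donor-only lifetimes for shortening.
3. Estimate the drug's photon share as the extra signal in treated untransfected cells divided by the total in expressing cells. Even a tenth could rival modest FRET.
4. If you have polarisers, excite eGFP and measure red-channel anisotropy. Transfer lowers it, so shorter lifetimes with higher anisotropy probably mean artefact.
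5. If the blanks fail, repeat with dominant-negative dynamin and verify the uptake block.

Evidence for this interference is limited, so let your blanks decide. With clean blanks, calculate E = 1 − τDA/τD from lifetimes with and without acceptor.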